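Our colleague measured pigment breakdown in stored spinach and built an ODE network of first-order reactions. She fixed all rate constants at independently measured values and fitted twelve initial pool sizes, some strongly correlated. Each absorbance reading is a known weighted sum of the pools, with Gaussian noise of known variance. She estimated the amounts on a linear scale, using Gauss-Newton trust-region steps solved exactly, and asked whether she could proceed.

She can go ahead. Exact steps often lose efficiency to steps in the gradient–Newton plane when the Hessian is approximate, probably because they follow its errors. Evidence for that is mixed, so such fits deserve a pilot of both solvers from matching starts.

Here, however, fixed first-order rates make the predictions linear in every fitted parameter. Her objective is a convex quadratic, and Gauss-Newton supplies its true Hessian. There is no curvature error to follow, and any local minimum is global. She should keep the exact solver and confirm convergence as usual.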